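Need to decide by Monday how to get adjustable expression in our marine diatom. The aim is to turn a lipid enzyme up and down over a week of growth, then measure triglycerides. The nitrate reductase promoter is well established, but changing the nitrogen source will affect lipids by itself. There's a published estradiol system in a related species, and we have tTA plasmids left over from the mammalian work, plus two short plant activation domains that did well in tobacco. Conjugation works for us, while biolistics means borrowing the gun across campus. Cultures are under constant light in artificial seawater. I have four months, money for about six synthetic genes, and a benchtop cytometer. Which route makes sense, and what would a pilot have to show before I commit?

I'd use the estradiol system, delivered on an episome by conjugation. It has precedent in a relative and leaves nitrogen alone. tTA is a poorer fit because doxycycline degrades in light and binds the magnesium and calcium in seawater, making a week of steady dosing difficult.

Request the published plasmids now and keep their architecture, using a promoter proven in your species to drive the activator. Budget two syntheses for the activator and responsive YFP cassette, and two for the enzyme and a catalytically dead control. Reserve two for fixes, such as trying your plant domains if activation is weak.

Give the reporter pilot six to eight weeks, using 8 to 12 exconjugants under selection. I'd commit if it shows the following:

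1. At least three lines give roughly tenfold induction, with uninduced fluorescence close to wild type.
2. A series from 1 nM to 5 µM estradiol gives at least three distinct levels. Look for the whole population shifting on the cytometer.
3. Expression holds for seven days under your lights. Compare a single dose with fresh medium and inducer every two days.
4. The signal falls within two or three days of washout. Use glass flasks, since estradiol sticks to plastic, and check RNA if stable YFP masks shutoff.
5. Growth and triglycerides are unchanged by estradiol in activator-only cells, with solvent matched at 0.1% or less.

Build the tagged enzyme constructs in parallel, since the enzyme's own turnover will determine how quickly you can turn it down. Washout only returns you to native levels, so going lower would need a knockdown or knockout.

If the pilot fails, use a few constitutive promoters of different strengths, which gives you a dose response without switching. If timing is essential, use nitrate reductase with empty-vector controls taken through identical nitrogen shifts.

Whichever you use, keep nutrients replete and harvest at matched densities, because nitrogen running out late in the week could swamp your enzyme's effect.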